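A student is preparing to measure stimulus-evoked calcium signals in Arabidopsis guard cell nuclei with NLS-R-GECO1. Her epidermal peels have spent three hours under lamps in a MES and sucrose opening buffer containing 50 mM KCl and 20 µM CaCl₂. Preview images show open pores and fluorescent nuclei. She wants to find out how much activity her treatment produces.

**Why shouldn't she record the baseline in this buffer?**

Its calcium can itself evoke nuclear fluctuations, even at high potassium. These inflate peak counts and raise baseline fluorescence, reducing normalized amplitudes.

**What should she do instead?**

After opening, she should perfuse an otherwise identical solution lacking CaCl₂, record five baseline minutes and deliver her stimulus in that solution.

**Given the limited evidence, how can she check this choice?**

She can compare both solutions over entire vehicle-only recordings. Omitting calcium should leave nuclei quiet, while treated wild-type cells should remain responsive.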